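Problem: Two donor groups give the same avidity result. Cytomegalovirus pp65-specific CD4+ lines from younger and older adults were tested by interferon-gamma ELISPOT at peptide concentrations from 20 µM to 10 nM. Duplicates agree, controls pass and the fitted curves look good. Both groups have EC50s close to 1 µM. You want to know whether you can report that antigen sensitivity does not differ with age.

Possible cause: The groups may really be alike, but so far you have compared only their dominant clones. If a tenth of the responders were a thousand times more sensitive, the EC50 would drop by only about a fifth. Those cells would produce a low tail that the fitting program could absorb into its baseline.

Quick check: Compare the raw 10 nM wells with the no-peptide wells. If they are still positive, your series ended before the response did.

Remedy: Repeat the assay down to about 10 pM. Use few plateau doses, keep roughly threefold spacing through the midpoint, and add 1, 0.1 and 0.01 nM. Add further dilutions if pilot lines respond at the last one. Use equally expanded lines with similar pp65-specific frequencies. Begin with about 30,000 cells in each duplicate well so that weak responses are countable, and include several blanks.

Specify in advance that the main outcome is the lowest concentration reaching twice the blank count before any subtraction. It should also exceed the blank by about five spots and follow positive higher doses. Apply a Mann–Whitney test, with lines positive throughout treated as ties. Show the unfitted curves and list EC50s as supporting data.

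If a difference appears: Make sure that it is not due to cleaner blanks or larger responses, since doubling the response alone can move the endpoint about twofold. Rescale each curve to its peak and see whether the tail remains. Rerun several lines and, where available, find the lowest tetramer concentration that stains double the control tetramer's count.

If none appears: This antigen may have no tail. The evidence behind the remedy is slight, and EC50 is still a fair summary when the extended curves overlap or shift in parallel.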